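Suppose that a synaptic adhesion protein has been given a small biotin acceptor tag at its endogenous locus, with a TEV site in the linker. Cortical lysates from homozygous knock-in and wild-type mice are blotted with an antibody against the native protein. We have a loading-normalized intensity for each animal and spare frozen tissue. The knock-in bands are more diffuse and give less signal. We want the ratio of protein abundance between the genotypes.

Within the blot's linear range, normalized signal is S = d × A, where A is abundance and d is the signal obtained per unit of protein. The ratio of genotype means is therefore:

R = mean S(KI) / mean S(WT) = [d(KI) / d(WT)] × [A(KI) / A(WT)].

Reading R as abundance assumes that the first bracket equals one. Yet even a small tag can smear a band and lower d. More animals only estimate the product more precisely, and even loading, a distant epitope or wider boxes cannot establish equal detection.

Removing the tag makes the proteins nearly identical, which should bring the first bracket to one. Thus R(cleaved) ≈ A(KI) / A(WT). Incubation or protease might also change the signal, so both genotypes need both treatments. The procedure follows from this.

1. Select an antibody that binds the retained portion.
2. Lyse without SDS, heat or cysteine-alkylating inhibitors, since these inactivate TEV.
3. Divide every lysate into TEV and mock aliquots, incubated identically.
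4. Pilot one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C. Add enzyme or time until the protein loses its tag signal and forms one band near the wild-type position.
5. Denature, run all four conditions together, and quantify entire band regions, smears included, relative to loading.
6. Compute mock and cleaved R separately, with confidence intervals across animals.

If cleavage brings R to about one, the deficit lay in d. If R stays low, it probably lies in A. Verify that TEV leaves wild-type signal unchanged, and confirm by immunostaining for the native protein.

Evidence for this artifact is narrow and its mechanism is unknown. Some tags do lower expression, so no standard value of d can replace testing your own protein.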